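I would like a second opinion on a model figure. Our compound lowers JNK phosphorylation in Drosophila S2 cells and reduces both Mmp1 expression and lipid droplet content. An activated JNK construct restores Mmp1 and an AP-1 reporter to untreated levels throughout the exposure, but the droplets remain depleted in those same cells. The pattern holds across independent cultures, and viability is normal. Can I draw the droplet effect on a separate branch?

These are fly cells, and Drosophila has just one JNK gene, basket. A partial rescue can mislead when a treatment inhibits several related kinases and the construct replaces only one, as can happen with mammalian JNK1 and JNK2. Here there is no second JNK left inhibited, so you have no relatives to knock down. Mmp1 and the reporter show that signaling is back in the cells you scored. Go ahead and draw Mmp1 below JNK, with droplet loss on a separate branch whose mediator is still unknown.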